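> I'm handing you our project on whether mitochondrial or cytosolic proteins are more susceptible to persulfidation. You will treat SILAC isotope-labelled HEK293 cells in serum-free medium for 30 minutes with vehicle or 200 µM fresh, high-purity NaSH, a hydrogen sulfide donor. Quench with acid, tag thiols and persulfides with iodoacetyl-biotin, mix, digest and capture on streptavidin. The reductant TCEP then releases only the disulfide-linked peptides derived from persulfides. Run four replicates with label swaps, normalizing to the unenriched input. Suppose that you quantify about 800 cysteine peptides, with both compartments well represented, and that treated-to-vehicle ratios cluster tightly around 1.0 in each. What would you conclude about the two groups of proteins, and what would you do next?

It is tempting to read this as equal susceptibility, but a ratio of 1.0 means that neither group measurably responded. I can only rank responses if the treatment produced some, so I need to understand why it apparently did not.

Noise is a poor explanation, given tight ratios across four replicates with label swaps, and both compartments are well covered. Could normalization have erased a uniform rise? Centring on the enriched peptides would, but the unenriched input only corrects for protein abundance and mixing. Saturation of all 800 sites beforehand also seems implausible.

Then why should NaSH make persulfides at all? Sulfide and a cysteine thiol both contain fully reduced sulfur, so joining them requires an oxidation. Sulfide can attack a sulfenic acid or a disulfide, but most cysteines in resting cytosol and mitochondrial matrix are reduced. I know that ordinary NaSH often carries polysulfides, which transfer sulfur directly to thiols and can account for much of its apparent activity. Fresh, high-purity material largely lacks them. Mitochondrial sulfide quinone oxidoreductase could supply the oxidation, but nothing here shows that it did so sufficiently in thirty minutes, while hydrogen sulfide was also escaping from the medium. More NaSH would not reliably fix that, although results differ between labs, and sulfide salts have clearly raised total persulfidation in other cells treated for an hour or more.

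The other surviving possibility is the readout. TCEP cleaves ordinary disulfides too, so unchanging background peptides could give the same flat result. Identifying 800 peptides does not prove that the assay can see an increase. I think missing oxidized sulfur is likelier, though these data cannot separate the two.

I am therefore confident that the experiment leaves relative susceptibility unanswered. Next I will run a small pilot treating intact cells with a short dose series of a defined polysulfide, such as sodium tetrasulfide, beside vehicle and the original NaSH. I will include polysulfide-treated lysate, cleared of excess donor, as a positive control for tagging and release. Once the cells show a clear rise, I will repeat the full SILAC comparison at a dose below saturation.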